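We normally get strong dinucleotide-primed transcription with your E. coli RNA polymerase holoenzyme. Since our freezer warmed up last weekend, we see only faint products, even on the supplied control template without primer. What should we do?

The holoenzyme has most likely lost activity during the warm-up, and I'd order a replacement now. Faint products on the control template without primer rule out your dinucleotide and your own template as the main cause.

The other candidate is the NTPs, if they shared that freezer, followed by oxidized DTT in the buffer. To check, run the control template with old and fresh NTPs and buffer, and include enzyme from an unaffected freezer if you can borrow some. Preincubate enzyme and DNA for 10 minutes at 37 °C before adding NTPs, and make sure any radiolabel is still fresh. If new reagents restore the signal, discard the old ones. If only the borrowed enzyme does, yours is damaged.

While you wait, two to four times more enzyme may be enough for qualitative work, provided glycerol stays below about 10%. If you have sigma 70, try a threefold molar excess, which can help when the core has survived. Avoid using the damaged stock for kinetics or comparisons with earlier data, since its active fraction is now unknown.

Store the replacement as its data sheet specifies, in a freezer without automatic defrost, and keep a backup aliquot elsewhere. Run the control template when it arrives so that you have a baseline for future checks.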